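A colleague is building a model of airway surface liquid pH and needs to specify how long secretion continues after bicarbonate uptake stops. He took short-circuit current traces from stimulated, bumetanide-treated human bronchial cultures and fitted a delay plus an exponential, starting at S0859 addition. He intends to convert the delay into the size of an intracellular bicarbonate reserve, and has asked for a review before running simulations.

The delay is estimated from exactly the period when S0859 briefly pushes current upward in these cultures. That response remains with CFTR inhibited and is reduced by CaCCinh-A01, so calcium-activated chloride channels are the likely, though unproven, source. By offsetting the early fall, it can mimic a reserve and carry that error into every pH prediction.

He should repeat the protocol on sister inserts containing CFTRinh-172, alongside vehicle, and time the transient. He can then refit his existing traces beyond that interval with I(t) = I∞ + A·exp(−t/τ), making sure that τ withstands a later start.

Examining the delay itself requires the early data. For that, he could record with apical CaCCinh-A01, after showing that it removes the transient without reducing CFTR current. Approximate subtraction of the baseline-corrected control is another option, provided that control returns to baseline. If it ends lower, as happens in some preparations, subtracting it removes true inhibition.

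The reserve estimate should stay out of the model for now. Even corrected timing includes drug access, and carbonic anhydrase continues to supply bicarbonate.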